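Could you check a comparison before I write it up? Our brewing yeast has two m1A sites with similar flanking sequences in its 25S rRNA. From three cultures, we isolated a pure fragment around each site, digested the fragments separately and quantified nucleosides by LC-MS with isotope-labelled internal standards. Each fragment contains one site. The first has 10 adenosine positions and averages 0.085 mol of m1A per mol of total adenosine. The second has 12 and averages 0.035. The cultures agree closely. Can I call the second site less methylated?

Yes, you can. Such comparisons go wrong when they rely on reverse transcription stops and mismatches, because the enzyme can copy m1A without leaving a trace, at rates that can differ even between similar sequences. Your values come from direct nucleoside measurements on separate fragments. No reverse transcriptase was involved, so the ordinary calculation applies.

1. Multiply each molar ratio by the number of adenosine positions in its fragment. The first site gives 0.085 × 10 = 0.85, or 85% occupancy. The second gives 0.035 × 12 = 0.42, or 42%.

2. Repeat this for each culture and report the mean and spread. Keep the two sites paired by culture when you calculate the difference and its confidence interval.

3. Set the gap against the roughly 10% error expected of this measurement. A twofold difference is well beyond it, and your cultures agree.

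You can write that, under these growth conditions, the second site is methylated in about half as many molecules as the first.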